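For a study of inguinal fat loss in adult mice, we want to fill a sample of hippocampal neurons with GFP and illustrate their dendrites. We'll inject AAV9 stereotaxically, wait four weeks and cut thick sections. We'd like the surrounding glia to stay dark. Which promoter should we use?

**Best answer:** You'd be trusting a cell-type promoter to reach your targets. That misleads when it skips subtypes you need, which then seem absent.

It can happen within the fat itself. There, systemic AAV9-hSyn1 can miss tyrosine hydroxylase-positive and CGRP-positive axons even though most local nerves contain synapsin, and anti-GFP doesn't help. Labs' results are mixed, so people imaging that depot should check by counterstaining and start with EF1α, which labels both with less background than CAG.

Your targets, however, are hippocampal neurons injected directly. Strong, neuron-selective hSyn1 expression is well established there, and you only need a sample. Use AAV9-hSyn1-GFP with your usual injection protocol.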